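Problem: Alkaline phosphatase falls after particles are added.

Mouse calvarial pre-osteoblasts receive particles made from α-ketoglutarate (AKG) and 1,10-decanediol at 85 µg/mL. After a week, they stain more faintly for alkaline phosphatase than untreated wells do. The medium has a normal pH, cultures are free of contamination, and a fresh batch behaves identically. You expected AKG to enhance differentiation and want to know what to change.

Suspect the diol, which is released alongside AKG and can reverse its benefit. Remake the polymer with equimolar 1,8-octanediol and AKG, stirring at 120 °C under vacuum for 36 hours. Octanediol particles generally support differentiation and barely affect macrophages, whereas decanediol particles suppress differentiation and can worsen inflammation. Your dose yields only about 0.3 mM diol, but engulfment may concentrate it inside cells. Put tolerability ahead of slow release. Evidence is limited, so confirm that the replacement raises alkaline phosphatase and mineralization above untreated, diol-only and size-matched PLGA controls.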